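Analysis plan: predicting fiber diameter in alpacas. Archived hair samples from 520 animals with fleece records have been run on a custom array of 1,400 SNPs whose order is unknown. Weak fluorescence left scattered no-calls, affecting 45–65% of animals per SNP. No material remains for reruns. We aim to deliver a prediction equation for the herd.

We will fill no-calls by iterative random forest regression and, separately, by SNP means, using all animals and no fleece data. Both continuous matrices will enter GBLUP under identical, repeated five-fold partitions. The higher average correlation with withheld fiber diameters will determine our choice.

Masked-genotype R² will be descriptive only, and a median near zero will disqualify nothing. Extensive gaps make single calls hard to restore, but they are also where mean filling erases most relationship information and alternatives tend to help most. This comparison is needed because benefits are uncertain for arrays, whose failures may be nonrandom.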